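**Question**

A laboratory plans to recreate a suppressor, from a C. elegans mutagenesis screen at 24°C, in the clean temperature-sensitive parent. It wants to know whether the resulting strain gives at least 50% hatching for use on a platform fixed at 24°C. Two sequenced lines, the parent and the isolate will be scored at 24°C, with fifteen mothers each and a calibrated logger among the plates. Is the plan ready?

**Model answer**

Unnoticed incubator drift is the usual concern with such mutants, but the logger deals with it.

The plan does apply a threshold met by one strain to a possibly weaker one, which can make partial activity look absent. A recreated suppressor may give almost no survivors at the screening temperature, probably because other variants assisted the isolate. That could well happen here.

It misleads, however, only if failure is taken to mean that the allele has no effect. This laboratory is asking whether the strain is usable at 24°C, the platform's only temperature. A strain that hatches well at 23.5°C but poorly at 24°C is still unsuitable, so hidden partial suppression cannot change the decision.

The plan is ready. Run it at 24°C, calculate hatched over laid embryos for each mother, and judge both lines against the 50% requirement.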